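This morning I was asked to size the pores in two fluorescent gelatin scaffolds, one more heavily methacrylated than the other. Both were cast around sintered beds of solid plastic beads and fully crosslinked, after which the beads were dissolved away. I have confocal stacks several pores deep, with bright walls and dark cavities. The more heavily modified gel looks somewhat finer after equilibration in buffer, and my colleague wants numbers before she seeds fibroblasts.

Is there any reason to distrust a distance map here? There would be if these pores had grown by the coarsening of two liquids. Droplets of labelled matrix can then become stranded in the pore phase, where they count as walls and shrink the measured diameter, sometimes in just one formulation.

But each of these cavities was occupied by a solid bead until the gelatin had been crosslinked. Liquid gelatin could not get inside a bead, so there was no way to strand a droplet. The nearest bright voxel will be a real wall, and the ordinary analysis is the right one.

I'll compensate for signal loss with depth, segment the dark phase, enter the voxel dimensions, and run local thickness on the mask as it stands. There is nothing to reassign. I'll report the mean for each scaffold as a volume-weighted pore diameter, using identical settings for both materials. If the more heavily modified gel comes out consistently finer across replicates, I'll tell her that its walls really are closer together.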